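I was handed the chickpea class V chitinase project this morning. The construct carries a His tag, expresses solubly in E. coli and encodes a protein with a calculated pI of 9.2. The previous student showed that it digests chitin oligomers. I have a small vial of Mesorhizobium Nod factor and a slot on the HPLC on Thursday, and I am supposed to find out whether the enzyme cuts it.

The usual first attempt would be a pH 8 lysate followed by reactions in pH 5 acetate. But I could not trust a blank trace from that, even with a good oligomer control, since Nod factor cleavage alone can go missing.

I'll therefore keep cold lysis, washing and elution at pH 7.5. The collection step needs preparing in advance: the 600 mM imidazole eluate gets its own volume of glycerol immediately, plus 500 mM sodium acetate, pH 4.0, to land at 7.0. Roughly 0.47 volumes should do, but I'll rehearse without protein.

I won't dialyse, because going down to 0.25 µg/mL enzyme should dilute the imidazole plenty. That same evening I'll start 12 hours at 37 °C with 60 µM substrate in 25 mM potassium phosphate, pH 7.0, plus 0.5% DMSO and 10 µg/mL BSA. Empty-vector material goes alongside, and any new peak needs a mass.

The precedent is only one protein, with no single change proven responsible. If mine does nothing, I'll try pH 5, 6 and 7 side by side before reporting.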